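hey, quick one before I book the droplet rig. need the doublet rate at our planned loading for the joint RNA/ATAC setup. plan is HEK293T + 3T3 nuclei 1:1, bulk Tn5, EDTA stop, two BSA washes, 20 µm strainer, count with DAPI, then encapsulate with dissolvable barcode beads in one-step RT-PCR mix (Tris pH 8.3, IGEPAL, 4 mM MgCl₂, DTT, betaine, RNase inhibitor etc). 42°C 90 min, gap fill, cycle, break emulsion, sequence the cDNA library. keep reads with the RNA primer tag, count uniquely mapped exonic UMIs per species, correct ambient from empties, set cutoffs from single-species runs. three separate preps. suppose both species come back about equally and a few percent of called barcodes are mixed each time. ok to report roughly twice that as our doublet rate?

The factor of two comes from counting pairs. With equal human and mouse inputs, half of all two-nucleus droplets contain both species, while the rest look like singlets. We therefore divide the mixed fraction by 2pq, where p and q are the species proportions. Balanced recovery makes that about one half, and at a few percent mixed, triplets add only a small correction.

Could something else create mixed barcodes? Detergent and a long warm incubation will release RNA, but by then it is confined to droplets. RNA that leaked earlier is reduced by the washes and estimated from empties, while the single-species runs show where mapping errors fall. Droplets merging during cycling could contribute, but substantial mixing by that route would also affect real samples, so it belongs in the effective rate.

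Next we should consider Tn5. Tagmented genomic DNA shares the droplet with cDNA and could be mistaken for transcripts, but requiring the RNA primer tag and exonic alignment should largely exclude it. Magnesium could also reactivate residual enzyme after the EDTA stop. However, free Tn5 has mostly been washed away, and any remaining activity acts within one droplet. That might cost yield, but it would hardly give a human nucleus a mouse transcriptome.

Clumping could break our arithmetic if nuclei stuck to their own species before pooling, since those pairs would be invisible. BSA washes and straining reduce this, and the DAPI count should reveal abundant pairs. Sequencing only cDNA is also reasonable, because both libraries come from the same encapsulated nuclei, although it will not measure ambient ATAC contamination.

So yes, I would book the rig as planned and report roughly twice the mixed fraction as the estimated doublet rate among RNA-called barcodes at this loading. For example, three percent mixed would mean roughly six percent doublets. With balanced recovery and agreement across three preparations, I am fairly confident that the risk of a materially misleading estimate is low.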